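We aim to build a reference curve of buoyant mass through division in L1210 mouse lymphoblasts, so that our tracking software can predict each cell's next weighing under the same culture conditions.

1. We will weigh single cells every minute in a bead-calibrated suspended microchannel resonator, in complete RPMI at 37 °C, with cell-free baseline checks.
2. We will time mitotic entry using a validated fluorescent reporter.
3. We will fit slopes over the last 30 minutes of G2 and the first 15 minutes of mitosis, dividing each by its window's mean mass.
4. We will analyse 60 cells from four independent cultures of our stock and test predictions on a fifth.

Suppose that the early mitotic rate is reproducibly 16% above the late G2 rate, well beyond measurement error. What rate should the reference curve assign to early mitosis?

The curve has to predict the next buoyant mass reading in the same cells under the same conditions, so I am judging the 16% against that purpose. The quantity being measured is also the quantity being predicted.

My first concern would be mitotic swelling. Cells take up water as they enter mitosis, which could badly mislead a growth estimate based on volume. Water has almost the same density as the medium, however, so it adds very little buoyant mass. Even if ion uptake or a change in composition contributes to the rise, the resonator will register that contribution at the next weighing too. It would complicate a claim about faster biosynthesis, but the outline makes no such claim.

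Could the cells simply be gaining faster because they are bigger? Each slope is divided by its own window's mean mass, which accounts for that. In any case, the window centres are only about 22 minutes apart, enough for a few percent of growth. Instrument drift also looks unlikely, since the baseline is checked and drift has no reason to coincide with mitotic entry across independent cultures. The validated reporter sets the boundary independently of the mass trace, so I do not see a risk of choosing the windows to suit the slopes.

The shorter mitotic window will give noisier individual estimates, but the difference is stated to be reproducible and well beyond measurement error. A fitted slope may also smooth over changes within those 15 minutes, so I read it as the average for that interval. That is a reasonable resolution for this curve, and the fifth culture already provides a test of whether it predicts well.

I would go ahead and assign the first 15 minutes of mitosis the measured rate, 1.16 times the late G2 rate per unit mass. The software should multiply that rate by the cell's current buoyant mass and the time step to predict the next increment. I am confident this is the right value for the stated use.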